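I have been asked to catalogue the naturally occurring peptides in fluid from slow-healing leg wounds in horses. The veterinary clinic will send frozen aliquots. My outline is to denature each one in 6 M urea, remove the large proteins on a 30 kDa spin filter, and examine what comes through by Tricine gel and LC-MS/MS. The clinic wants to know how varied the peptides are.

My buffer needs more thought. With frozen, sterile acute wound fluid, plain urea gives fewer bands and identifications than urea plus RapiGest, so a short catalogue might reflect my preparation. That gain is unproven in chronic wounds like these, but it tells me where to begin. I will mix 100 µL of fluid with 300 µL of 8 M urea, include RapiGest at 0.05% final, and wait 30 minutes before spinning. One urea-only lane will show whether the additive helps here. I will build the catalogue from the RapiGest filtrates.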